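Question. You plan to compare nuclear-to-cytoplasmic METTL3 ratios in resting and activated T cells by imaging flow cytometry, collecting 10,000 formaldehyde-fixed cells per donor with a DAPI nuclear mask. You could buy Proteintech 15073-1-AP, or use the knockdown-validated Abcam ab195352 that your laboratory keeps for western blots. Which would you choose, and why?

Model answer. A ratio requires one probe to see its target equally in two surroundings. Partners or folding can conceal a binding site in one of them, making that pool seem small. Similarly, an antibody can stain a protein elsewhere in a cell yet miss it in nuclear bodies, possibly through masking or poor penetration.

Here the vulnerable pool is the denominator, so ratios would be inflated and export on activation overlooked.

I would choose 15073-1-AP. For unproven reasons, ab195352 stains nuclear METTL3 but barely stains the cytoplasmic pool, although it passes knockdown tests and detects both on blots. The same is likely in a cytometer. Since the cells and instrument are new, I would titrate against depleted cells and confirm cytoplasmic sensitivity against blotted fractions and tagged METTL3.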